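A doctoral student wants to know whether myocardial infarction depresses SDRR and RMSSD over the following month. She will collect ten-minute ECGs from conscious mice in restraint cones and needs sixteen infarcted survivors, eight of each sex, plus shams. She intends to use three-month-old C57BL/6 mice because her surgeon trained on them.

**1. Why might successful surgery still yield a negative result?**

Restrained C57BL/6 mice have fast, very regular heartbeats before any injury, leaving little variability for an infarct to remove. She should use C57BL/6 × 129 F1 hybrids. They start some three to four times higher and finish at similar values, a fall of about 60–80%.

**2. How can she tell whether that choice suits her laboratory?**

Published results are mixed, so she needs a pilot. After acclimatisation, ten-minute recordings in her cones should show severalfold greater variability in hybrids than in C57BL/6. The advantage should be gone ten minutes after intraperitoneal atropine (0.5 mg/kg) and propranolol (1 mg/kg), confirming its autonomic origin. She should also use the pilot's spread to check that sixteen survivors could reveal a smaller fall.

**3. How many hybrids should she allocate to infarction?**

Around half will be lost, with males faring somewhat worse. She needs 8 × 2.5 = 20 males and 8 × 2 = 16 females. Sham and pilot animals are additional.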